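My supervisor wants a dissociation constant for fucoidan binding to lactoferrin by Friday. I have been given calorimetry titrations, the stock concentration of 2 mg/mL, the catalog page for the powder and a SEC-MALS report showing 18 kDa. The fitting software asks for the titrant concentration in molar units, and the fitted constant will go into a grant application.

Dividing by 18,000 assumes this powder is fucoidan, which a plausible size cannot establish. If it were all mannitol, at 182 Da, my molarity would be about a hundredfold too low and my constant would name the wrong substance.

Before fitting, I'll request independent composition data for this lot or send powder for sugar analysis after hydrolysis, sulfur measurement and an infrared sulfate check. I need them to agree on substantial fucose and sulfate. If either is absent, we repeat the titrations with verified material. Until I know, I'll report the lot and mg/mL, mark its identity unverified and withhold the constant.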